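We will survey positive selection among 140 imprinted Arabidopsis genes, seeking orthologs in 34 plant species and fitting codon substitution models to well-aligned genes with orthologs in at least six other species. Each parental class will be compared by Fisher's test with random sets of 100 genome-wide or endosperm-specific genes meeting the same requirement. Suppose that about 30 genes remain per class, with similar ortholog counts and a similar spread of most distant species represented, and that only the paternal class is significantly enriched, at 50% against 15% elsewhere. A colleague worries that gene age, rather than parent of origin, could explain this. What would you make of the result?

The telling detail is that the two classes have similar ortholog counts and reach similarly distant species. Gene age could matter because young genes often evolve quickly, and because the number and divergence of sequences determine a codon model's power. For age to explain this result, though, the paternal genes would have to differ substantially from the maternal genes in those respects.

They do not. The most distant species with an ortholog is the usual practical measure of age, and its spread is similar. Requiring six other species also removes the youngest genes from every set, controls included. Any remaining age difference is very unlikely to more than triple the detection rate in one class while leaving the other at background.

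The counts are about 15 of 30 paternal genes against 15 of 100 controls, giving a Fisher's P below 0.001, and only four or five of 30 maternal genes. I would read this as a real association between paternal expression and positive selection among the testable imprinted genes, which gene age does not explain.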